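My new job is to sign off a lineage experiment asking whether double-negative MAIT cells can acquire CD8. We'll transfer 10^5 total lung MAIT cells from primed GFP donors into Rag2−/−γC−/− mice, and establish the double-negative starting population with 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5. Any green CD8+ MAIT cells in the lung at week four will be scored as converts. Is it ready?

Everything rests on a starting state that we infer from a treatment and never observe. I know that a pulse of depleting antibody needn't permanently erase its targets from an expanding population. So finding those markers later can't tell me that they were newly acquired.

Our inoculum already includes CD8+ MAIT cells, and they are just as green as the rest. Any that survive, along with their descendants, would be scored as converts. We could announce plasticity without a single cell having switched.

Indeed, I should expect CD8+ cells. This schedule gets rid of conventional T cells, but the MAIT population settles at nearly its usual frequency, with all three subsets in roughly wild-type proportions. Changing coreceptor expression is one possible explanation, but so are regrowth and poor sensitivity to depletion. None has been tested, and this design can't separate them.

I'll send it back with the starting population defined at the sorter. We should transfer purified double-negative MAIT cells, record their purity, and include a group spiked with congenically marked CD8+ MAIT cells at the residual contamination level, to see how much outgrowth alone could explain. The two antibody doses can stay to remove conventional cells, with untreated recipients for comparison, but I won't count them as making the graft double-negative.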